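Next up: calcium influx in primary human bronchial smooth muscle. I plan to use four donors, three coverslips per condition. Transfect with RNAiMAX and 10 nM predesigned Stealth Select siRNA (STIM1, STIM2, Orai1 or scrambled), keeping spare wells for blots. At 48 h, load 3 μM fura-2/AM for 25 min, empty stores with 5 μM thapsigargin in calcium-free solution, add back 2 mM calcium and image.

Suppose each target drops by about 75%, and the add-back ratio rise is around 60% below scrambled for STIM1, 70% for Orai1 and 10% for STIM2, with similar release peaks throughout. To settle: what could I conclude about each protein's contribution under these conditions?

STIM1 and Orai1 would both be major contributors to thapsigargin-evoked store-operated calcium entry in these cells, while STIM2 would contribute little at this depth of knockdown, though its remaining quarter could still do some work. Similar release peaks place the defect in entry rather than store content.

Could one siRNA be silencing another target, given how alike the STIMs are? That is unlikely with gene-specific sequences at 10 nM, and the pattern argues against it. If STIM2 siRNA substantially depleted STIM1, entry would fall much more than 10%. Conversely, incidental STIM2 loss could hardly explain STIM1's 60% when deliberate STIM2 knockdown does so little. Orai1 is unrelated in sequence, so the assignments stand.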